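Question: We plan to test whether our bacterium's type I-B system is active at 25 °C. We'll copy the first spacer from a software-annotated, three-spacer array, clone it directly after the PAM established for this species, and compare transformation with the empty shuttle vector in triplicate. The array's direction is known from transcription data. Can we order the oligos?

Best answer: Your design places a position-sensitive signal against an edge predicted from scant data. If that edge is off, the signal moves with it. Your array has only four repeats, and divergence in the outer two could lead to a truncated call, probably by weakening the consensus. Any repeat left on the spacer's 5′ end would then separate your PAM from the true protospacer. The plasmid could escape, making an active system look dead.

Part of the repeat can be filed under every spacer in arrays this small, which also spoils target searches and their flanks. Before ordering, write all distinct spacers of that repeat family beneath one another, flush left and then flush right. Reassign any shared terminal stretch of several bases to the repeat, and check the result against a characterized relative. Then put your PAM immediately 5′ of the corrected spacer sequence.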